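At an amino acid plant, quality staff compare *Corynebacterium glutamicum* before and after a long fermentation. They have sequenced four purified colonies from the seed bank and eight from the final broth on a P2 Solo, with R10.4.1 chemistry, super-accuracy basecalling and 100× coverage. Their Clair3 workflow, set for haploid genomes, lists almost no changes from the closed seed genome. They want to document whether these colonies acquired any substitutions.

**Does the short list establish that little changed?**

It does not. Under `--haploid_precise`, Clair3 withholds calls it deems heterozygous, and true substitutions with ample read support can be among them. A change shared by all eight final colonies could be withheld eight times. Inspecting reads only at listed sites would then falsely reassure the staff.

**What analysis should support the report?**

They should obtain another list from PACU or BCFtools using the same alignments. Each list gets its own quality threshold and an initial frequency cutoff around 0.8. Every position on either list is then recounted in all twelve colonies, with N for those lacking a decisive majority on both strands. A heterozygous call from a non-haploid rerun returns only when the other caller and the counts endorse it, since indiscriminate acceptance does more harm than good. Repeats remain eligible wherever reads align unambiguously at the expected coverage.

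**What still needs confirming?**

The recovery steps have no benchmark, and whether mapping outperforms assembly depends on the organism. Staff should map routinely, check both approaches against Illumina on this strain, and examine close decisions with polished assemblies.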